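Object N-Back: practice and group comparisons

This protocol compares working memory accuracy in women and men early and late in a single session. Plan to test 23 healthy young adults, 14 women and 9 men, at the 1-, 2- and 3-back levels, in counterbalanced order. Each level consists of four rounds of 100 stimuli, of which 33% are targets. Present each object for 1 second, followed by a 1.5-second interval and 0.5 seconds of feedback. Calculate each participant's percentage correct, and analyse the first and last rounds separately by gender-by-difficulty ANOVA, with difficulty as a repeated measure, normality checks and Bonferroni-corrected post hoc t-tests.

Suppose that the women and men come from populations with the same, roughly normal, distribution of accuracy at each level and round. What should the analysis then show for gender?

Let's draw one accuracy distribution for each level and round, and take both our 14 women and our 9 men from it. Their sample means will differ a little, but the expected difference is zero everywhere. Difficulty and practice can move the distributions, but they move them equally for both genders.

Could the unequal numbers manufacture a difference? The standard error already allows for them, through the term 1/14 plus 1/9. Imbalance distorts the false-positive rate mainly when the groups also have different variances, and here we have the same, roughly normal distribution in both. What we lose is a little precision: our standard error is only about 2.5% larger than with an even split. The small sample would make a modest real difference hard to detect, but it doesn't bias us towards finding one.

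Next we might worry about the repeated measures, since scores could be tightly bunched at 1-back and more variable at 3-back. That could violate sphericity and modestly inflate false positives for the gender-by-difficulty interaction. A Greenhouse–Geisser correction handles it, and the gender main effect doesn't depend on sphericity at all.

Finally, we are testing both the first and last rounds. Each gender main effect has about a 5% chance of a false positive, so the chance of at least one is up to roughly 10%, or somewhat under 20% if we include both interactions. Bonferroni correction of the post hoc tests doesn't cover those separate ANOVA tests, but a wholly null result remains much the likeliest outcome.

We should therefore expect no significant gender main effect and no gender-by-difficulty interaction in either round, with no reliable post hoc gender differences. Accuracy will probably fall with difficulty and may improve with practice in both groups. Any isolated significant gender result would, under these assumptions, be chance.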